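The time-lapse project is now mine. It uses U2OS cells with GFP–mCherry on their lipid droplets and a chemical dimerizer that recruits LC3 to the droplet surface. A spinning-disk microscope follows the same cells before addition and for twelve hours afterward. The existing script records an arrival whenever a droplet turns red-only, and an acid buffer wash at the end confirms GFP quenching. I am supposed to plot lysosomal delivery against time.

Using each cell as its own control assumes that its lysosomes stay the same. As they fill with lipid, they may acidify less, leaving late arrivals green. The curve could level off while delivery continues, and the acid wash would still look perfect.

So I need sensitivity at early, middle and late times. I will add spectrally distinct LAMP1 and lipid labels and judge enclosure from z-stacks, including an expression-matched control that cannot recruit LC3.

I will replace "red-only" with mCherry/GFP above the 99th percentile of neutralized droplets. At each time, s is the share of enclosed droplets passing, b the share of free ones and p the overall share. I will plot (p − b)/(s − b), switching to enclosure counts if s sinks toward b. Support for this worry comes mostly from uncalibrated dyes, and consistently high s would let me keep simple thresholding.

A vanishing droplet might also have been exocytosed. Parallel wells will provide surface LAMP1 and six-hour triglyceride in cells and serum-free medium. If they show export, my curve understates total arrivals.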